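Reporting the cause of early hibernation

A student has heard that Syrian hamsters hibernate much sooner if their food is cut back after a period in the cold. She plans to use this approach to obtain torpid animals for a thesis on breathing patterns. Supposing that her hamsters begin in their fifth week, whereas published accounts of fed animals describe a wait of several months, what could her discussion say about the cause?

Most people would first set their own onset dates against the published ones and write that hunger triggered hibernation. The difference in timing is real. Cold and short days alone take about three months. Almost all animals begin in about one month if three weeks at 5 °C with 8 hours of light are followed, in unchanged conditions, by daily rations of 10 g, 5 g and then 3 g onwards. Food shortage is the likely explanation, but a comparison between laboratories also includes differences in stock, weight and housing.

To settle the matter, she should pilot the entire schedule in hamsters weighing 115–135 g when rationing starts, randomly assigning weight-matched companions to unlimited amounts of the same food. Core temperature is logged every 90 minutes for three to four weeks from that point. Continued cycling is scored separately from entry, and rescue criteria are fixed beforehand because failed arousal can be fatal.

Earlier onset in the rationed group confirms the trigger, whereas equally early onset points to her animals or housing. Without that control, she should write, "Hibernation began early under this schedule, probably in response to food shortage."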